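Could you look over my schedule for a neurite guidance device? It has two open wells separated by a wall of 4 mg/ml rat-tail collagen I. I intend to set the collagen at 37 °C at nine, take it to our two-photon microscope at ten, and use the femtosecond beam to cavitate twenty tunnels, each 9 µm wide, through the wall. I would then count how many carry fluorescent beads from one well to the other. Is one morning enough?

Spread the job over two mornings. In this collagen, tunnels of that size made just after gelation close when the cavitation bubbles collapse, so your beads would have no route between the wells. Tunnels made in day-old gel remain open.

Set the collagen at nine as planned, then fill both wells with buffer and keep the device in a humid chamber. Give it a full 24 hours after gelation. Move your microscope booking to ten the following morning, write the twenty tunnels then, and add the beads once the bubbles have gone.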